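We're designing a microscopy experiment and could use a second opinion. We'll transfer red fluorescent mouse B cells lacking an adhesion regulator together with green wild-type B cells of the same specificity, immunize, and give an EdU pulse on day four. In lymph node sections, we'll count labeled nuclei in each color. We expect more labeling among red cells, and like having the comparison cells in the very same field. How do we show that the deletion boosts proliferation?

Add mice in which the red cells are wild type too. Sharing a field controls for staining and imaging, but it also exposes your green cells to the mutant's competition.

Wild-type mouse B cells are known to shift beside HVEM-deficient ones. Their reduced division can produce most of a co-transfer gap, and in marrow chimeras they can carry an affinity-improving mutation more frequently. Your gene and readout differ, so take that as grounds to check the green cells.

1. Prepare red mutant plus green reference cells, and red wild-type littermate plus green reference cells. Draw the green cells from one preparation, and keep ratio, dose, immunization and pulse timing the same.

2. Run the mixes side by side in about equal numbers of mice. The comparisons you need cross animals, so extra sections cannot replace control mice.

3. Sample the same anatomical regions throughout. For each mouse and color, divide EdU-positive cells by all cells of that color. Avoid using the red share of EdU-positive cells, which also rises when green cells slow.

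4. Display all four populations. Their means are M for red mutant, Rm for the accompanying green cells, W for red littermate and Rw for their green companions.

5. Estimate the red change as M − W and the green change as Rm − Rw. Red change minus green change is the corrected gap, which on its own hides who moved. Obtain confidence intervals for all three, counting each mouse as a replicate and each experiment as a block.

6. Assign the whole gap to the mutant only when the green interval excludes a meaningful part of it. With imprecise estimates, claim just a difference from competing wild-type cells.

Set aside the red littermate donors now, and design the figure to show both changes.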